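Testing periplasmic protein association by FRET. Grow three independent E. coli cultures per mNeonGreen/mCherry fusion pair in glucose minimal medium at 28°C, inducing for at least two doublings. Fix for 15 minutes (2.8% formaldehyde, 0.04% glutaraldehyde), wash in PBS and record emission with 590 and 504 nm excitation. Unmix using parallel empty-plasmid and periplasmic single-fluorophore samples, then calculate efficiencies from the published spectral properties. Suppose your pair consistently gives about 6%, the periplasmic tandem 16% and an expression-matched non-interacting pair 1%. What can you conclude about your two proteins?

The two proteins associate in the periplasm under these conditions, either directly or as close neighbours in a complex. At least some of their tags lie within roughly 10 nm of each other.

The non-interacting pair shows that chance encounters and residual unmixing error contribute about 1% at this expression level. A reproducible 6% is well above that. The tandem confirms that both fluorophores mature and transfer energy in this compartment after fixation. A real complex can easily give less than the tandem's 16%, because its tags may be farther apart and some donors will lack a tagged partner.

Using published spectral properties would be a problem if the oxidizing periplasm substantially changed the spectra. However, each chromophore is enclosed in a beta barrel that sets its local environment, and neither protein depends on reducing conditions to fluoresce, so the folded proteins should keep essentially their usual spectra. The unmixing references are also periplasmic and prepared in parallel, so they would capture any slight change in shape. A small remaining error in the published constants would scale all three efficiencies similarly and could not open a sixfold gap between the test pair and the negative control.

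Report the 6% as positive evidence of association, alongside both controls and the variation among cultures. Because it averages over distance, orientation and the fraction bound, it does not specify a separation or an affinity.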